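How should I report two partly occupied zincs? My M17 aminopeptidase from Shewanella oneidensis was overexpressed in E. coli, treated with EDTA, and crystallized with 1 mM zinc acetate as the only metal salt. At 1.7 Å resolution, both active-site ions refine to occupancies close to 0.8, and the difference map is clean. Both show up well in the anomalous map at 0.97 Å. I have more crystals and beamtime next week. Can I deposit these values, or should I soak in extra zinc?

Most people model the metal they added and take a clean map plus an anomalous peak as confirmation. Unfortunately, manganese passes both checks. It has 23 electrons as a divalent ion against zinc's 28, so a full manganese site looks like zinc at about 0.8 occupancy. Manganese from the expression host can stay in both sites through EDTA treatment and crystallization with zinc. There is too little evidence to say how common that is, so use your beamtime to check.

1. Back-soak a crystal in metal-free solution, since the mother liquor fluoresces too. Take an X-ray fluorescence spectrum and inspect 5.90 keV for manganese and 8.64 keV for zinc.

2. Collect two datasets from that crystal, at 0.98 and 1.305 Å, and process them with Friedel mates separate. This is the essential step, because the zinc edge falls between them at 1.283 Å.

3. Make an anomalous difference map from each, using refined model phases and identical resolution limits.

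4. For each site, calculate R = peak at 1.305 Å / peak at 0.98 Å. Height roughly follows occupancy times f″, so occupancy cancels. Zinc gives R ≈ 0.5/2.5 = 0.2, and manganese gives R ≈ 2.1/1.3 = 1.6. Values in between may mean mixed occupation. Use any visible sulfur peaks to allow for differing noise.

5. Read R together with the spectrum. Iron, cobalt, nickel, and copper also give rising peaks. If several candidates remain, bracket their edges as well, which for manganese means 1.896 Å.

6. Refine the supported element with its own scattering factors, aiming for 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Look for B-factors close to those of the ligands and flat residual density, then revisit the individual occupancies.

If the beamtime falls through, compare your existing metal and sulfur peaks, request elemental analysis of the protein, and label the assignment provisional. None of this establishes which metal the enzyme uses in Shewanella.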